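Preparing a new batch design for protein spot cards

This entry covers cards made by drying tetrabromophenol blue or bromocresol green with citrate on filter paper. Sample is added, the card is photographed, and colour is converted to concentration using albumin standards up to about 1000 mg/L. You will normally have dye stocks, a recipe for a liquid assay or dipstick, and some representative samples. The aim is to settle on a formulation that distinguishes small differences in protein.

1. Start about one pH unit above the conventional recipe, at pH 4 for tetrabromophenol blue or pH 5 for bromocresol green. Choosing acid conditions to keep the blank yellow can reduce the slope two- to threefold on paper. The cause is unsettled, but the wet spot's pH need not match the stock's.

2. Use 5–10 mM tetrabromophenol blue with 100–250 mM citrate, drying them separately because premixing lowers sensitivity. For bromocresol green, use 2.5 mM dye in 10 mM citrate.

3. Run triplicate calibrations at the starting pH and one unit either side, reading the red channel after 15 minutes. Do this in one session, because slopes can differ up to twofold between runs.

4. Compare slope, linear range and detection limit, calculated as 3.3 times the intercept's standard deviation divided by the slope magnitude. Never reject a condition on blank colour alone. Check the range carefully, since bromocresol green at pH 6 may be steep over only a narrow interval.

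5. Vary buffer strength, because more can be worse. Expect bromocresol green to lose roughly a third of its slope at 50 mM and to curve near 100 mM. Very strong citrate can roughly halve the tetrabromophenol blue slope, while weak citrate may shorten its range. Recheck pH after large changes.

6. Compare standards in saline and in the real matrix, because buffered samples can override the card and read falsely high. For tetrabromophenol blue with urine, 250 mM at pH 4 may be insufficient. Try 500 mM, or lower the pH to 3.

7. Confirm accuracy with spiked samples. These starting points rest on limited evidence with bovine albumin on backlit cellulose, so trust your own calibrations. Do not assume the shift applies to other supports or chemistries, such as pyrogallol red–molybdate.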